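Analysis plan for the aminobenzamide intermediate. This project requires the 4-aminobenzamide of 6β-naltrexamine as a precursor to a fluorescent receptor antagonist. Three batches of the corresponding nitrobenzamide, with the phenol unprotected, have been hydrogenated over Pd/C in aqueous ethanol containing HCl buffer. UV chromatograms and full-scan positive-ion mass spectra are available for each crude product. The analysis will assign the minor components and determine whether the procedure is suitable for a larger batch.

Replacing hydrogen with chlorine adds 33.96 Da and produces a roughly 3:1 isotope pair. We will therefore search for coeluting ions at m/z 496.20 and 498.20, normally resolved from the target at 462.24, before attributing impurities to over-reduction. A search limited to reduction products would miss chlorination, which can accompany hydrogenation in HCl and probably affects the phenol ring. Because the evidence comes from only one related substrate, each batch will be measured. If the pair appears, the larger batch will use the free base and acetic acid instead of HCl.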